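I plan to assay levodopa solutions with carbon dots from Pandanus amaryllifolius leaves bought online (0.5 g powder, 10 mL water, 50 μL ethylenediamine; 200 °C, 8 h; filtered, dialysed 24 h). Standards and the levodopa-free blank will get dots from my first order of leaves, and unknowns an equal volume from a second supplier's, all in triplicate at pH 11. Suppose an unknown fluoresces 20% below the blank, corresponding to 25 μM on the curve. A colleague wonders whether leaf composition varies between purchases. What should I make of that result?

Let's write down what we are dividing. On top is the fluorescence of second-batch dots with the unknown, and underneath is the fluorescence of first-batch dots without levodopa. That ratio contains both the quenching and any difference in brightness between batches, and we cannot separate them from this reading.

How large would the difference need to be? If the second batch is 20% dimmer, a sample with no levodopa gives our entire result. If it is 10% dimmer, the true quenching is about 11%, roughly half the apparent effect. If it is 20% brighter, the true quenching is about 33%, and we have substantially underestimated the concentration.

Differences that large are quite plausible. Leaves vary in sugars, protein, minerals and moisture with age, origin and drying, and heating, filtration and dialysis add their own variation in yield. Using the same ethylenediamine recipe may make the emission similar in colour, but equal volumes do not guarantee equal amounts of emitter. Our triplicates will all share that bias.

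We also have to consider the slope. Different surface groups can change the response to the oxidation products that levodopa forms at pH 11. This may be a smaller error than the brightness offset, but matching the blanks alone would not establish that the old curve transfers.

So your colleague's concern matters here, and we should not report 25 μM or even claim that levodopa was detected. We should rerun the blank, standards and fresh aliquots of the unknown with a single dot preparation, using the same pH and time after adding base. Either supplier's leaves may work well with their own calibration. A second-batch blank will quickly show how much of the 20% was simply the dots, and a second-batch curve will give us the concentration.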